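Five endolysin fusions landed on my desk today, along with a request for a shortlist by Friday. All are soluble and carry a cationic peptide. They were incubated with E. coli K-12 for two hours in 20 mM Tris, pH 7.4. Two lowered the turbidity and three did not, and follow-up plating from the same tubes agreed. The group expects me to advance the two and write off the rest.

The agreement between turbidity and plating reassures me less than it first did, because both readings came from one buffer. A fusion can be silent in salt-free Tris at pH 7.4 yet remove several logs in HEPES at that pH, or in Tris at 8.0. More plates from those tubes would only repeat the mistake.

All five therefore go into the same grid: 20 mM Tris or HEPES, at pH 7.4 or 8.0, with washed cells near a million CFU/mL. I'll set the pH at 37°C, since warming lowers Tris by about 0.03 units per degree. Every condition needs a partner tube receiving an equal volume of storage buffer.

Two hours may also be too short, so I'll neutralize and plate at 0, 1, 3, 6 and 12 hours. The score is log10(partner CFU/treated CFU) at each time, ignoring conditions where the partner dies too.

Any former negative reaching one log in three independent cultures becomes "conditionally active". I'll rank after that, even if Friday slips.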